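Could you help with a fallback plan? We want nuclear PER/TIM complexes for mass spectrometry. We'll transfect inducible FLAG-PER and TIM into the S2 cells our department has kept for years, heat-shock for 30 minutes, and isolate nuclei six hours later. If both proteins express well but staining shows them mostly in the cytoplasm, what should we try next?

Your preparation leaves one essential job, delivery, to an inherited stock that was never chosen for it. Such stocks have gains and losses of their own, which are easily blamed on whatever you introduce. Chick embryos, for example, can make a viral protein from inherited sequences, so uninfected tissue looks as though an experimental vector had reached it.

Your background might instead be missing something. Competent complexes would then be stranded outside the nucleus, and you could waste weeks changing tags.

The particular candidate is importin α1, which binds TIM while TIM carries PER. Some S2 sublines appear to have too little, though it doesn't seem to limit the fly's period. Co-transfect constitutively expressed importin α1 alongside an empty-vector control. Use the full-length protein, since removing its importin-β-binding domain tightens TIM binding but impairs import. Stain every two hours through eight hours, counting nuclear and uniform cells separately. If importin improves entry, scale up with all three plasmids and harvest when the nuclear count levels off.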